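At the underside of a cell lining a blood vessel, the regulator DLC1 can stop the signalling protein Rho from switching on. Grind up the whole cell, however, and DLC1 seems idle, because active Rho from other regions fills the sample.

Questionnaires can behave similarly. People can feel that a rubber hand, brushed alongside their visible hand, is also theirs. A wrong-sided model reduces ownership but apparently spares the doubled touch, so averaging these answers weakens the effect. In each case, an unresponsive component obscures a responsive one.

Worked case

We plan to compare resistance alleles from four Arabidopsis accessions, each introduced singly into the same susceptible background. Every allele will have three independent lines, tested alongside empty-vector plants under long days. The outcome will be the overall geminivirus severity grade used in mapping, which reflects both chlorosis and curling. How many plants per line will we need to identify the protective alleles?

Sample size depends on the effect being measured, and this outcome blends two symptoms. One that responds corresponds to Rho at the underside, or to ownership. One that persists corresponds to the remaining Rho, or to touch. The grade would shrink the apparent benefit, inflating the numbers required and making good alleles look weak.

This is a real risk, because an introduced resistance gene can bring viral DNA down at least tenfold and suppress yellowing while curling continues almost unabated. More plants cannot restore what the grade leaves out.

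Change the outcome first. Record chlorosis and curling on separate five-point scales, blind and on several dates, and measure load by qPCR. Ten plants per line can then reveal large effects against the empty vector, although close alleles may need more. Count an allele as protective when its lines reproducibly reduce load and either symptom, whether or not they match their donor.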